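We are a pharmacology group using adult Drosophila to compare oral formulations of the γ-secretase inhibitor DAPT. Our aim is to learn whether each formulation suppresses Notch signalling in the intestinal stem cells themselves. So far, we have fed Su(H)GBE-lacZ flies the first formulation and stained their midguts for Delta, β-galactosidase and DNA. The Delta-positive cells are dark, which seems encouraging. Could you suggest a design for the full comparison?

Those cells would be dark on vehicle too, because Su(H)GBE-lacZ misses their low baseline Notch activity. Run the assay with E(spl)mβ-lacZ, which gives stem cells a faint signal that a drug can reduce, alongside a much stronger one in enteroblasts.

First, establish the assay's floor. Express Notch RNAi in reporter adults using Dl-Gal4 and temperature-sensitive Gal80, shifting from 18°C to 29°C for up to a week. Their stem cells should approach the level in reporter-free flies. Untreated stem cells should exceed that level even away from bright enteroblasts.

Next, feed each formulation and its vehicle at matched temperature and reporter dosage. Image with settings that resolve the faint signal, and select small Delta-positive cells. Average β-galactosidase intensity within eroded three-dimensional masks, then subtract the median of equivalent reporter-free cells. Compare per-gut summaries with both vehicle and RNAi.

β-galactosidase persists after transcription stops, so pilot several feeding durations. Support for this reporter is qualitative, and a percentage loss of staining should not be presented as percentage inhibition.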